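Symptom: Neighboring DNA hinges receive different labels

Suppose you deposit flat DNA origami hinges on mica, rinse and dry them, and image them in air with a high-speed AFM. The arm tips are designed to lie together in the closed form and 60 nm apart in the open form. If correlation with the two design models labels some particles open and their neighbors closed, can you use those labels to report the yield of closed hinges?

A hasty diagnosis would dismiss the mixed labels as a scanning artifact and throw away a real mixture of shapes.

That artifact arises when a molecule slides, tilts or turns while the AFM collects successive lines. The image then contains pieces of several poses, and the static model that scores highest is often the wrong one. This happens in simulated images of a mobile membrane protein complex with many closely related states. It is the reason for assigning mobile molecules with a classifier and denoiser trained on line-jittered images.

Your hinges are dried onto mica. Each has the same position and shape when the last line crosses it as when the first does, so its image shows a single pose. The two outlines also differ by tens of nanometers, far more than the blurring from an ordinary tip. Static models describe these data well, and neighbors with different labels are simply hinges with different shapes.

Carry out the usual analysis:

1. Flatten each image against the bare mica and set that surface to zero height.
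2. Pick the individual hinges, then center and crop each in a box large enough to hold the open form.
3. Calculate height images of the open and closed designs, using your pixel size and tip radius.
4. Rotate each template through a full circle in 5° steps, allowing small shifts and either face to lie against the mica.
5. Calculate the correlation with the particle at each placement, and retain the best score for each design.
6. Give the particle the label of the higher-scoring design, and total the labels across your fields.

Divide the closed count by the sum of the open and closed counts, and report that value as the closed yield of the deposited sample.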